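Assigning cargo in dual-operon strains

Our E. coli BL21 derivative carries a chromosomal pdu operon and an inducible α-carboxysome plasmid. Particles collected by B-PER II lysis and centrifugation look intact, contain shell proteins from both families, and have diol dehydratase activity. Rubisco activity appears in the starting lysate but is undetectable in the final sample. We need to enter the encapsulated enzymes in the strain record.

This pattern can arise because shell proteins mix between compartments while cargoes stay largely separate, and the Pdu procedure selectively recovers dehydratase particles. Finding both shell families therefore does not prove that you collected both populations.

1. Split a new culture before lysis, since either workflow may lose one population.
2. Give half the complete carboxysome protocol to recover Rubisco particles. Sonicate with 10% CelLytic B, clarify, pellet at 47,000 × g, and run 10–50% sucrose at 105,000 × g for 30 minutes.
3. Repeat the Pdu protocol on the remainder. Alter neither procedure, because the basis of their selectivity is unknown.
4. Test each product for Rubisco and dehydratase, since only all four measurements reveal complementary recovery. Repeat the shell blots and microscopy.
5. Trace missing activity through the discarded fractions before recording anything as unencapsulated.
6. Process single-operon controls both ways, because selectivity still needs verifying in E. coli.
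7. Image both cargoes in whole cells with different colours, because particles containing both could escape purification.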